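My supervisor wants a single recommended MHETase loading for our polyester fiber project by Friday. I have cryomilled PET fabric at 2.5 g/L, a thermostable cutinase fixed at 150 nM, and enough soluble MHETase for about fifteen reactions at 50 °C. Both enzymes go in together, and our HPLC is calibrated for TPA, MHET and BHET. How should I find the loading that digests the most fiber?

The usual titration reads TPA once, at 24 hours, which confuses purity with digestion and misses late gains. Free MHETase can slow breakdown even when scarce, and lifting MHET inhibition compensates only later. Conversion can slope downward with dose at 24 hours yet peak midrange around 48.

Instead, run 0, 25, 50, 75 and 150 nM in triplicate, sampling twelve-hourly for two days. At each time, divide summed TPA, MHET and BHET molarities by the cutinase-only sum. Recommend the best loading at your planned stopping time, and state that time. The evidence is mixed, so recheck it with a second series.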